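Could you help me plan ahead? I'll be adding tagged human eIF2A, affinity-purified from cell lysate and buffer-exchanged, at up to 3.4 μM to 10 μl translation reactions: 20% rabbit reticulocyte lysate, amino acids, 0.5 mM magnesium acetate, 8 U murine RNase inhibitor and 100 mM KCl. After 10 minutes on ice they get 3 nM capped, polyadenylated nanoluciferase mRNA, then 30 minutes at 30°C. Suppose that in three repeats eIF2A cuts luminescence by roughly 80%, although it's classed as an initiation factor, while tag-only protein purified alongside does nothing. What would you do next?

The first thing I'd want to separate is less translation from less mRNA. Murine RNase inhibitor covers the RNase A family, so another nuclease travelling with an RNA-binding protein could escape it. Your inactive tag-only preparation argues against general purification carryover, though it can't exclude something bound specifically to eIF2A. Since a trace of nuclease could matter at 3 nM mRNA, that deserves one direct check.

Buffer effects are less convincing. Lysate is sensitive to potassium and magnesium, but equal volumes of identically exchanged proteins shouldn't differ enough to cause a fivefold drop. Direct inhibition of nanoluciferase is also unlikely, and adding eIF2A after stopping translation would settle it.

The direction of the effect is reasonable. At 3.4 μM, eIF2A exceeds the mRNA about a thousandfold and probably exceeds free 40S subunits by roughly tenfold or more. A factor that normally binds the initiation machinery briefly could tie it up at that concentration.

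I'd therefore treat this as probable inhibition of translation by excess eIF2A. Next I'd run a full titration with an independent preparation, checking that the reporter is still full length after 30 minutes. If it is, I'd compare your capped reporter with one driven by the cricket paralysis virus intergenic IRES, which needs no initiation factors. Inhibition of both would point towards the ribosome or elongation, whereas IRES resistance would point towards factor-dependent initiation. If both fall, test 40S binding and rescue with purified 40S subunits.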